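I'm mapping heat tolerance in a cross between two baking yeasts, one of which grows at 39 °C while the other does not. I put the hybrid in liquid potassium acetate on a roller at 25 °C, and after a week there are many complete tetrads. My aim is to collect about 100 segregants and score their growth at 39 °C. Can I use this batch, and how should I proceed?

Yes, use this batch. Liquid acetate can give misleadingly poor yields when cells must undergo meiosis close to their maximum sporulation temperature, and solid medium is then worth trying first. Your hybrid went through meiosis at 25 °C and has already supplied the tetrads. The 39 °C treatment tests only the later growth of its offspring.

Digest the ascus walls briefly and dissect about 30 tetrads onto YPD. Let the spores form colonies at 25 to 30 °C, so that you retain the heat-sensitive offspring. If viability is poor, estimate the total number of tetrads required as 100 divided by four times the surviving fraction.

Grow the segregants under common conditions, adjust them to equal density, and spot dilution series onto replicate YPD plates at 30 and 39 °C. Include both parents on every plate. Score each segregant's hot growth relative to its own control, which separates heat sensitivity from general slow growth.

Among tetrads with four survivors, consistent 2:2 segregation suggests one major locus, whereas a continuous spread suggests several.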